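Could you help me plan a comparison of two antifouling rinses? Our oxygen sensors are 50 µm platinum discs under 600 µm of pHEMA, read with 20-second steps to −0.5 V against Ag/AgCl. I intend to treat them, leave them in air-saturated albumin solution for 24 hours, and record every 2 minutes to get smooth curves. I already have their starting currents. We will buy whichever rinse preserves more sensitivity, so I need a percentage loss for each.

Change to one reading an hour before you do anything else. Pulsing can itself increase the current magnitude of these sensors, even when oxygen has time to recover between readings. Over a day, your 720 pulses could add around two thirds, whereas 24 should add only a few percent. Albumin may take away about a fifth, so a badly fouled sensor could look perfectly protected.

Then proceed as follows.

1. Decide how much drift the comparison can tolerate. The minimum interval is kT/E, with k the percent gain per pulse, T the run length and E the allowed percent gain. Using k = 0.1 and T = 1,440 minutes, a 3% allowance requires 48 minutes, so hourly readings fit. A 2% allowance requires 72 minutes.

2. Measure k without protein, because the starting figure is thinly supported and a rinse might change it. For each treatment, run at least three sensors hourly and three at your alternative interval for 24 hours, holding oxygen and temperature constant.

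3. Average the closing 5 seconds of every pulse and regress the magnitude on time. Calculate k = 100 × slope × interval / initial magnitude. Agreement between schedules supports planning by pulse count.

4. Space the readings further apart if the gain or the scatter is too large. Frequently pulsed sensors drift apart, so one correction will not rescue them all.

5. Run the albumin exposure on that sparse schedule, using fresh sensors. Include identically rinsed controls in plain buffer to show how much upward drift remains.

6. Compare air-saturated readings before and after. Report 100 × (before − after) / before for each sensor, alongside the controls. A loss points to fouling and a gain points to pulsing.

Prefer one rinse only if its advantage clearly exceeds both the control drift and the variation between sensors.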